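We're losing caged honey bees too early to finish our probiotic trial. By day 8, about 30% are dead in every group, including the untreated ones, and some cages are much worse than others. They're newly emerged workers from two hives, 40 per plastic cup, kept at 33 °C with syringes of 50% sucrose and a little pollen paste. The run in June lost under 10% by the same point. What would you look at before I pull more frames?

I'd check the feeders first. Deaths across all groups with big differences between cages most often mean that some bees can't get their syrup. Air locks and crystallised sugar block syringes, while leaks leave bees sticky. Check that each tip delivers, then weigh the feeders over 24 hours alongside one in an empty cage. Expect very roughly 20 to 40 mg of syrup per bee daily. Low intake and empty crops in the worst cages point to starvation. Fit two feeders per cup, within easy reach, and replace them every two days.

Next, map the deaths against shelf position. Clustering near the fan, heater or door suggests drying or overheating. Put a logger inside a cup, aim for 50 to 70% humidity, add a water feeder and rotate positions daily. Your 33 °C is fine if that's what the bees actually get.

Third, the bees may be weaker than in June, since Varroa and deformed wing virus build up through the season. If cages were filled by hive, see whether the deaths follow one source. Do an alcohol wash on about 300 nurse bees per hive, and choose another donor if you find around three mites per hundred or more, or deformed wings.

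Finally, consider the food. Old, mouldy or pesticide-contaminated pollen and overheated syrup can both kill bees. Suspect these if a batch has changed since June or the dead are bloated. Make syrup without boiling and replace the paste every two days. The timing helps too: deaths in the first 48 hours suggest handling or failure to find the feeder, while a later climb suggests diet or disease.

Before restarting, pull just one frame per hive for an eight-day pilot with the improved feeders and humidity. Cage bees within 24 hours of emergence, keep hives separate, and compare current and fresh pollen with three cups each per hive. If losses remain well above 10% throughout, switch to other colonies and new cups.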